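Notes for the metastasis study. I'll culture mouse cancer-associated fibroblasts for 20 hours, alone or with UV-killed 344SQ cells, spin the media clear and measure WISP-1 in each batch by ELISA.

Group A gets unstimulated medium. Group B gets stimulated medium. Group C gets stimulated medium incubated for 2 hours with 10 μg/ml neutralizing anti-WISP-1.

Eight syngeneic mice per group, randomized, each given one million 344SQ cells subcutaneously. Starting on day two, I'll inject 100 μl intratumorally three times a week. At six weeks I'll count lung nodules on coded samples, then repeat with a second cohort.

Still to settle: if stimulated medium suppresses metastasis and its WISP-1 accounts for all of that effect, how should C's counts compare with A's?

A neutralizing antibody binds WISP-1 and blocks its activity while leaving the rest of the medium intact. At 10 μg/ml, roughly 70 nM, it should be in large excess over the ng/ml levels expected in conditioned medium, which the ELISA will show.

Could repeated antibody injections raise nodule counts by themselves, perhaps through Fc receptors? Each delivers only 1 μg, roughly 18 μg over the study, into a mouse whose own IgG amounts to a milligram or so and already bathes the tumour. So little WISP-1 will also form very little immune complex. A nonspecific effect large enough to cancel the suppression is unlikely.

If WISP-1 accounts for the whole effect, C's counts should therefore return to about A's, with both clearly above B's. C could sit slightly above A if basal WISP-1 also restrains metastasis and is neutralized. Counts will scatter with eight mice per group, so I'll report C minus B and C minus A with confidence intervals across both cohorts.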